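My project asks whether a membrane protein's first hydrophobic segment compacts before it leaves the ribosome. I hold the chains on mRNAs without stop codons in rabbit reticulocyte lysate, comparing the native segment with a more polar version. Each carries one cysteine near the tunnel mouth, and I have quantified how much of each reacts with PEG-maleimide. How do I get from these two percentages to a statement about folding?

Two percentages establish only accessibility. Each construct has its own labelling ceiling, even for fully emerged cysteines, and a stretched chain may have the lower one. Calling the less reactive chain more folded could therefore invert your conclusion.

Keep chain length fixed and move the cysteine from about 20 to 45 residues from the P site in steps of five. Go further if either end of the profile has not flattened. Treat all isolated complexes alike, quench, precipitate peptidyl-tRNA and compute shifted/(shifted + unshifted) after background subtraction.

Now scale each profile to its own outer plateau and find the two positions that bracket one half. If that bracket lies farther out for the native segment, its chain fits more residues into the tunnel and is more compact.

Run known compact and extended chains alongside, since boundary values from a single bacterial peptide may not transfer to rabbit ribosomes. Check also that RNase release makes the protected sites reactive. Even a clear difference will not tell you whether the segment forms a helix.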